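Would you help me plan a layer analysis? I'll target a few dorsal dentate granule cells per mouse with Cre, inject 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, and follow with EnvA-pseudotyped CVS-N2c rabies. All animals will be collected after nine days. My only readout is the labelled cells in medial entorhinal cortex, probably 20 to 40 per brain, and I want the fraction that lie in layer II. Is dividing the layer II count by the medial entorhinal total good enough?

Count the medial entorhinal inputs directly and use those counts as they stand. Your proposed fraction is the right calculation.

Small counts do cause trouble in this preparation when the cells lie near the hippocampal injection. There, up to about 20 cells per brain are labelled even without Cre, and they resemble inputs because they lack clear helper-tag staining. A claim about a few dozen local cells therefore needs matched no-Cre animals and must survive subtraction of the highest control count. Both your numerator and your denominator, however, come from medial entorhinal cortex. That region stays free of this background, even with a larger, higher-titre helper injection than yours. Taking a hippocampal background figure off your counts would discard real signal.

The ordinary workflow will serve:

1. Keep the nine-day interval for every mouse, since labelling increases with time after rabies injection.

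2. Confirm that each brain contains starters positive for both rabies and the helper tag, and that they are granule cells.

3. Section the whole medial entorhinal cortex, and draw its borders and layers from a counterstain before viewing the rabies channel.

4. Look at the tag channel in the labelled entorhinal cells as part of normal scoring. Some AAV serotypes infect through axons and could create starters there, so a tagged cell should not be scored as an input.

5. Count each rabies-positive, tag-negative soma once, and assign it to a layer.

6. For each mouse, divide the layer II count by the medial entorhinal total. For instance, 27 of 30 would give 90%. Show the counts next to the percentages, because a single cell shifts the fraction by a few points at this scale.

7. Summarise across mice, with each animal as one replicate.

Go ahead as planned, and report the layer II fraction from the uncorrected counts.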